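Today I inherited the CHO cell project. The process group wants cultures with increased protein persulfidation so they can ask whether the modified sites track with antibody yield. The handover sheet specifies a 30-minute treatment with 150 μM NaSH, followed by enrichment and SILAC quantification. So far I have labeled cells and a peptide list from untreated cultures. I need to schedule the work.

I can't assume this treatment induces anything. Short sulfide pulses can leave sites essentially unmoved where polysulfide lifts most of them. Other labs do see total persulfidation climb after 1 to 24 hours in different cells, and that disagreement is unexplained, so I must test ours.

I'll start by piloting vehicle, NaSH and 200 μM Na₂S₄ for 30 minutes, scaling ratios to non-cysteine input peptides. If NaSH works, I'll keep it. If only polysulfide works, I'll switch donors or try other sulfide doses and times. If both look flat, I'll troubleshoot my assay.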